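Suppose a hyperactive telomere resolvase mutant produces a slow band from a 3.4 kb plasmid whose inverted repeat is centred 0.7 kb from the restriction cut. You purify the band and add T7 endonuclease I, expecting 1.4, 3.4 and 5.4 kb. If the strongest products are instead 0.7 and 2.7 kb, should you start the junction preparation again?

Keep the preparation. Those sizes match single arms, which can be the main nuclease products of this kind of junction and belong beside the two-arm sizes in your prediction. Redesigning the site with an asymmetric centre is not a dependable fix.

Check for the same fragments in the purified band without nuclease and in unreacted linear plasmid with nuclease. Verify also that the mutant cannot carry out ordinary telomere resolution. If any check produces them, trace their source first. Otherwise, treat the slow band as a junction and continue.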